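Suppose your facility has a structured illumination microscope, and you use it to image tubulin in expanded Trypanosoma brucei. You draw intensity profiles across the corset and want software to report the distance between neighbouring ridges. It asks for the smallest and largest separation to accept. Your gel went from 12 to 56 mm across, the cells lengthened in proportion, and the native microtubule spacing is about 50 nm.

You will be tempted to bracket 235 nm tightly. Yet expect something nearer 300 nm, because the corset can appear sixfold enlarged while gel and cell grow about 4.7-fold. That difference is in the specimen, so sharper optics cannot remove it.

Begin with generous limits, about 190–470 nm, on roughly ten flat patches, drawing profiles perpendicular to the ridges. Check that the detections follow visible microtubules. Only then tighten the limits around your measured mean, leaving room for variation between patches. Repeat this for every new structure, since one cannot calibrate another.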